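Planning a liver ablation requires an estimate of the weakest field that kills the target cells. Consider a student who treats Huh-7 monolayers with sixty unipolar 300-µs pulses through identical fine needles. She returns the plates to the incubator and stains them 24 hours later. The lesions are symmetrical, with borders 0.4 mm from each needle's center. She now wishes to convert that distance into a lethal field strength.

Such a border forms in two stages. First, cells die wherever the field exceeds their threshold. With pulses of about 100 µs or longer, gas can accumulate on a narrow cathode and distort that field at both needles by an unknown amount. Later, dead cells detach and survivors recolonize the margin, which can preserve symmetry. Because the field falls roughly as 1/r, a retreat from 0.5 to 0.4 mm would inflate the estimate by about 25%.

The student should therefore start again in well-buffered medium, with a 1.2-mm cathode and 0.5-mm anode whose centers lie 2.2 mm apart, and apply propidium after 2–4 hours. She measures r from the anode's center to the border, perpendicular to the line joining the electrodes. The threshold for her pulse train is V × e(r), where V is the applied voltage and e(r) is the field per volt, simulated for her actual well 5 µm above its base.

Support for these settings is limited, and laboratories disagree. She should look for bubbles, verify when lesions peak after resealing, and seek agreement at a second voltage.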